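Anyone studying RNA splicing would assume that a published neutral insert is a safe reference. Yet it can carry an unnoticed motif that suppresses a splice site, so sequences that truly suppress the site appear to do nothing.

Likewise, uncoated rough plastic seems a fair blank for a light-activated disinfecting surface. It removes suspended bacteria, probably because they stick, and subtracting this loss undervalues the coating. Both references mimic the effect under test.

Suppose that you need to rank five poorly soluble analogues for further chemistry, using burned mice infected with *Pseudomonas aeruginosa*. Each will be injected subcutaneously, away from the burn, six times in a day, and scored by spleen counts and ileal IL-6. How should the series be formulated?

Every score depends on a shared carrier, and an active reference compresses differences. Like the insert or plastic, it could make good candidates seem ordinary. Here it also enters every treated animal, so changing the reference alone will not help.

PEG400 inhibits this organism at normal formulation strengths, and 5% DMSO/40% PEG400 can lower organ counts and inflammation from afar. Matched controls cannot restore the lost range.

1. Choose for inactivity before solubility, starting with aqueous 10–20% w/v sulfobutylether-β-cyclodextrin.
2. Check for slowed growth against medium alone.
3. Pilot six injections against equal-volume saline in infected mice.
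4. Accept only shifts that are small beside the expected drug effects, and include both controls when ranking.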